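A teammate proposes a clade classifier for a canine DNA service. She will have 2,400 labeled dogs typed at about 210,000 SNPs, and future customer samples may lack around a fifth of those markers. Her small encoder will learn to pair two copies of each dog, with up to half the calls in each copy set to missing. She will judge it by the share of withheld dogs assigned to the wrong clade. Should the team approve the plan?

The plan needs one major change, which is to create the copies mainly by flipping alleles. Setting calls to missing feels harmless because it invents no genotypes. Yet for this task she should expect about fourfold more held-out mistakes than with flipping, and pushing the missing share toward 0.99 will not make up the difference. The reason for flipping's lead is not known.

Each time she generates a copy, she should pick two new rates, one for flipping and one for masking, from a uniform distribution running from just above zero to 0.99. At markers picked for flipping, 0 and 2 become 1, while 1 becomes 0 or 2 on a fair coin toss. Training tolerates these biologically implausible rates. She should then apply the mask and one-hot encode four states, one of them missing.

A suitable network has two convolutional layers, three dense layers and a unit-length output in three dimensions. The paired copies are anchor a and positive p, and each other dog is a negative n. She should center each trio by subtracting (a+p+2n)/4, then divide all three by the longest centered length. The quantity to minimize is log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summed over the negatives. In dogs, this leaves about a third of the error of triplet loss.

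Masking should stay as a supplement because customer samples will have gaps. An encoder trained with both corruptions loses almost no accuracy on human genotypes with a fifth of markers absent and filled with the commonest genotype. That is not established for flipping alone, and she should check it in her dogs.

She should compare masking, flipping and both over several seeds, classifying withheld dogs by their three nearest training neighbors, with and without gaps. Approve the combined version if flipping's margin over masking exceeds the seed noise. Failing that, approve whichever handles the incomplete samples best.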